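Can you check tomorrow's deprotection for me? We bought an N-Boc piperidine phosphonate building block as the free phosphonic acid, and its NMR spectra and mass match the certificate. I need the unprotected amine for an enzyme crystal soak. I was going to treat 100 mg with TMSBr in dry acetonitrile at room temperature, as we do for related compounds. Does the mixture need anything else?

Your starting material is already the free phosphonic acid, so it cannot release ethyl bromide. With a diethyl ester, that by-product can ethylate the amine as Boc comes off, which is the reason for adding thiol silica and triethylamine. Neither is needed here. Add your usual excess of TMSBr cold under nitrogen, allowing for some consumption by the acid groups, and stir at room temperature with a vent. Once LC-MS shows complete Boc loss, evaporate, stir in aqueous methanol for an hour, dry and confirm the product by NMR.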